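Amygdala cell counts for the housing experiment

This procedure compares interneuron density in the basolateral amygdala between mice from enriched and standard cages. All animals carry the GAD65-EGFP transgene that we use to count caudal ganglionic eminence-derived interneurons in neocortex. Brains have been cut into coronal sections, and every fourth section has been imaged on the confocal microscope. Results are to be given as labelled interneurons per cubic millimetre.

1. Co-stain for CaMKII and interneuron markers before counting. Although the line is selective in neocortex, around a third of its green cells here appear to be excitatory, which inhibitory markers alone would conceal.

2. Across several mice, divide CaMKII-positive green cells by green cells inspected. The expected fraction is provisional, so confirm yours with Slc17a7 and Gad1 probes where possible.

3. Compute density from green cells with a confirmed inhibitory identity, because total green counts inflate it.

4. Tally principal and unassigned cells separately, since absent staining establishes neither identity.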